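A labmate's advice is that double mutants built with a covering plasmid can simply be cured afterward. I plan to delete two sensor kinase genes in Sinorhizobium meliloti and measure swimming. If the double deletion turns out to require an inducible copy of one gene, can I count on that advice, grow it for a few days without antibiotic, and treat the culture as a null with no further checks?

No. Curing is the right thing to try first, but you must verify the outcome. In Vibrio cholerae O395, the Δhnox ΔnosP mutant is obtainable only with an hnox plasmid and then grows much like wild type without it. This shows that a construction requirement can end with construction. It doesn't establish that your kinases are dispensable, and an unscreened culture could still be full of plasmid.

Carry your mutant and its parent, each with the plasmid, through a few days of transfers without antibiotic or inducer. Patch about 100 colonies apiece onto selective and plain agar.

Sequence sensitive clones alongside the original mutant. Even the healthy Vibrio strain has an unplanned deletion in nadC, though its survival after curing doesn't rest on that. If you find an extra mutation, put the gene back, verify expression and measure growth. Also check swimming with that gene alone deleted.

Should only the parent shed the plasmid, or cured clones prove very sick or dependent on suppressors, use depletion and quantify the remaining protein. Otherwise, put the verified null, wild type and both single mutants on additive-free swim plates.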